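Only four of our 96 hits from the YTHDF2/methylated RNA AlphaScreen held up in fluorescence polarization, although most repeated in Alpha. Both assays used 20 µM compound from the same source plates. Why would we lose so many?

Most of the lost hits probably interfere with Alpha itself. Such artifacts repeat well, and four real inhibitors out of 96 is plausible for this target. I would consider three explanations, in this order.

- Compounds may quench singlet oxygen, absorb light or disrupt bead capture. Metal chelators are particular suspects if you use nickel beads, and switching to antibody capture helps with those.

- The FP assay may be less sensitive. It often needs much more protein than Alpha, so weak inhibitors can disappear at 20 µM. Use a few nanomolar probe with protein near the Kd, and check raw intensities for compound fluorescence that could mask displacement.

- Aggregators, reactive compounds or metal contaminants may inactivate the small amount of protein in Alpha. Suspect these especially if only the FP buffer contains detergent or reductant, and retest with 0.01% Triton X-100 and 1 mM DTT.

The quickest test is to run all 96 at 20 µM against a single molecule that bridges your beads, such as biotinylated His peptide for nickel beads, without YTHDF2 or RNA. Titrate the bridge to give about your usual signal, since too much can hide interference. Anything that suppresses this signal about as strongly as it did in the screen can be set aside. TruHits beads also work, but miss interference with nickel capture.

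On the same day, titrate unlabeled methylated RNA in both assays. A much higher IC50 in FP points to a sensitivity gap, in which case you should retest the counterscreen survivors in the adjusted FP assay up to 100 or 200 µM, solubility permitting and with DMSO matched. Settle any remaining disagreements by direct binding to the YTH domain, using NMR, SPR or MST.

Meanwhile, move ahead with the four confirmed hits. Get fresh powder, run full curves and test them against an unrelated protein-RNA pair, because an RNA binder or a contaminant in the shared source plates could pass both assays.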